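You might think that maize which resists fungal contamination in the standard screen is simply resistant. But a few degrees hotter, it can become as contaminated as a susceptible line, probably because heat weakens the kernel's defences while hardly troubling the fungus.

Now consider fuels for making protein in yeast extract. Creatine phosphate beats fructose bisphosphate in desalted extract, yet can lose in crude extract. Desalting probably strips out small molecules needed to use the sugar. In each case, the ranking belongs partly to the conditions.

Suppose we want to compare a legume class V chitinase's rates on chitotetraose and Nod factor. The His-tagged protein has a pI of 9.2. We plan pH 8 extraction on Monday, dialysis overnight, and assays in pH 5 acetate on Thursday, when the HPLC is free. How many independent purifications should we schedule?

Before counting, notice that both substrates face one protocol. Assay pH is our screening temperature, and enzyme handling is our extract processing, though nothing shows that dialysis removes a needed molecule. Such a chitinase can cut oligomers while appearing inactive on Nod factors, so every replicate might repeat the same false zero.

For one enzyme, changing extraction, handling and assay together reveals cleavage. We don't know which change counts, so rebuild the week around all three. Extract and elute at pH 7.5, add an equal volume of glycerol straight away, and neutralise. Assay fresh at pH 7.0, letting dilution replace dialysis for the imidazole. Schedule three independent purifications, each running directly into its assays, and keep conversion below 25% when measuring rates.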